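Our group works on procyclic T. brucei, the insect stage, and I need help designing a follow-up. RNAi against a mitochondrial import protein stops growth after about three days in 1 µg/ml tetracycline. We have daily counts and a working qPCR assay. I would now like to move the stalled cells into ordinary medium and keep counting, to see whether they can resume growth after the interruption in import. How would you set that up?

Begin by finding how little inducer will stall them. At your present dose, even slight carryover might keep the target silenced, and you could mistake that for lasting mitochondrial damage.

I would choose doxycycline. Tetracycline's weaker binding and instability sound helpful, but it reportedly gives less consistent arrest at low doses. Around 300 pg/ml doxycycline can arrest bloodstream forms and still allow recovery. That guidance rests on one VSG line, so procyclics need their own calibration.

With tetracycline-free serum, run 0, 0.03, 0.1, 0.3, 1 and 3 ng/ml beside your usual induction, extending the range if necessary. Take the smallest dose that matches the usual growth curve every time.

Induce until growth stalls, pellet, wash in 20 ml of medium, and resuspend without inducer, keeping selection. Track counts and mRNA for at least three days, and probably longer given your slow phenotype. Challenge any regrowth with 1 µg/ml tetracycline, since continued growth suggests RNAi escape. Also compare limiting-dilution plates made at washout with washed, uninduced controls, because a recovering minority can repopulate a flask.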